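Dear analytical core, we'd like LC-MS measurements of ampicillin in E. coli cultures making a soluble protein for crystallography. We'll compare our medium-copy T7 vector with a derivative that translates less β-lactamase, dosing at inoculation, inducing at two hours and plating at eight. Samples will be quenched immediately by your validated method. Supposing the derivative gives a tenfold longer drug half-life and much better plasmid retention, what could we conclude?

Continued hydrolysis in the sample tubes needn't trouble you, since the immediate quench stops it.

We would be more careful about joining your two measurements with "because". Both lie downstream of one intervention, and two effects of a common cause will appear together whether or not either drives the other. Measuring one very precisely makes the link more persuasive without testing it.

Here the common cause is reduced β-lactamase synthesis. It spares the drug, which our instrument will see, and it spares the cells some work, which our instrument won't. That saving is easy to dismiss beside a T7-driven protein, so you would be liable to overrate selection, and perhaps to spend months refining antibiotic doses. Yet in this sort of induced culture, the weakened marker keeps essentially its whole retention advantage in drug-free medium. Lower burden is the probable explanation, although it hasn't been demonstrated.

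As planned, then, you could conclude that the drug lasts longer and, separately, that retention improves. To connect them you need an antibiotic-free control. Run each vector with and without ampicillin, with uninduced partners, and plate at induction and every few hours afterwards. Use plain agar and a selective agar on which the derivative plates fully, trying 20 µg/mL, because 100 can kill carriers. Send us enough time points to see when the drug actually falls below the host's minimum inhibitory concentration, since extrapolating from a half-life can miss in either direction. Claim a role for longer selection only if the derivative's advantage narrows or disappears without ampicillin.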